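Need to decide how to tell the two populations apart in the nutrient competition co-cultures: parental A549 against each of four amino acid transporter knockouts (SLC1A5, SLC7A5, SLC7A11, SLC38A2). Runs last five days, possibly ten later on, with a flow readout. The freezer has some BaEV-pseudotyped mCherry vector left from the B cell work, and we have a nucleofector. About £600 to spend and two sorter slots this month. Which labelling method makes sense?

I'd label only the parental A549s with your mCherry vector and compete them against each unlabelled knockout. BaEV enters through SLC1A5 (ASCT2), and its listed alternative, SLC1A4 (ASCT1), admits very little vector in human cells. The SLC1A5 knockout will probably be under 1% positive at ordinary doses, too low for extra vector to fix, and sorting its rare positives could select atypical cells. One labelled parental pool avoids that and serves all four comparisons for ten days or longer.

Check that the promoter isn't B cell specific, then try a few vector dilutions with 8 µg/ml polybrene. Expand a well that is 20 to 30% positive at 72 h, sort a clearly positive pool and freeze plenty. Keep the second slot for a cleanup.

In every run, include mCherry versus unlabelled parentals in each medium to measure the label's fitness cost, plus mCherry cells alone, since any that lose signal would count as knockouts. Normalise to the measured day zero ratio, use a viability dye such as DAPI and passage before confluence.

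If you later want both populations labelled or a colour swap, spend the money on VSV-G vectors, which don't need SLC1A5, or nucleofect piggyBac reporters with transposase and sort after about two weeks. Dyes and transient plasmids fade too much for ten days.

Watch the SLC7A11 pairing, because parentals can supply cysteine to their neighbours and mask the defect. Knockout monocultures alongside will help reveal that.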